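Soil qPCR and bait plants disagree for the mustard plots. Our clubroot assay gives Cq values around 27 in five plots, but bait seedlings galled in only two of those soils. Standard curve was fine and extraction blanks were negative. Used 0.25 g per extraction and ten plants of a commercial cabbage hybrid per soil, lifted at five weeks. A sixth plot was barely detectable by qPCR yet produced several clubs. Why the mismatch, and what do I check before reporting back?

The two tests measure different things, and my first suspect is the bait. Many cabbage hybrids carry some clubroot resistance, and five weeks is short for light infections. High pH or dry, cool pots also suppress galling, while qPCR counts dead spores along with live ones. The sixth plot is infested, and its weak signal probably reflects patchy spores in a tiny subsample, or PCR inhibition, which your standards and blanks wouldn't reveal.

Start by rerunning the extracts neat and diluted tenfold. Expect a delay of about 3.3 cycles, with a much smaller shift indicating inhibition. For the weak sixth sample, spike in known target instead. Then dry and thoroughly mix a composite of about twenty cores per plot, extract three subsamples and measure pH.

Repeat the bait on the same composites with about thirty plants of a susceptible Chinese cabbage, such as Granaat, kept wet at 20 to 25°C for six weeks. Include your hybrid, plus a portion of each soil spiked with viable spores. Galls on Granaat alone implicate the hybrid. No galls in spiked soil suggest suppression or poor conditions, while galls only after spiking suggest too few viable spores.

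For now, report three plots as confirmed infective and three as DNA positive with infectivity unconfirmed. None should be called clear.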